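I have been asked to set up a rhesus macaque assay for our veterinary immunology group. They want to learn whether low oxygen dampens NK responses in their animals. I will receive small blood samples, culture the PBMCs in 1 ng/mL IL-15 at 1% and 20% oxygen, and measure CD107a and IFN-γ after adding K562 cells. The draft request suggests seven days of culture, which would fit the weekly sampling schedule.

I need to settle the harvest day before committing these samples. In human PBMCs, both markers are suppressed on day 3, yet by day 7 CD107a evens out and IFN-γ favours hypoxia. The likely reason for that reversal is that normoxic cells divide and make less cytokine. If macaque cells do likewise, a weekly harvest could make them look resistant.

The human evidence is thin and may not transfer, so I will pilot days 3 and 7 in a few animals, with day 3 as my provisional choice. I will leave the PBMCs unsorted, since enrichment can remove the effect, and add a division dye before seeding.

Each five-hour challenge will stay at its culture's oxygen level. I will divide the background-subtracted percentage at 1% by that at 20% and plot both arms over time to expose a falling control. If hypoxic IFN-γ comes out higher, I will compare cells with equal division counts and see whether the gap narrows.

I also want a target-death assay on day 7, because normal degranulation can coexist with poor killing.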